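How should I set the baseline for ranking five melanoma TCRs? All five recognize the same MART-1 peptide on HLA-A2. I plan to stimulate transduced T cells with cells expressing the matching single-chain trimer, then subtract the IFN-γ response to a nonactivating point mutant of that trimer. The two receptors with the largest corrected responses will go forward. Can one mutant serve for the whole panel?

Best answer: It can, provided it silences all five. The standard mutation, K66A, leaves some HLA-A2-restricted T cells responding, so you could subtract real signal and discard a good receptor. Try V152E in your MART-1 trimer first. On CHO cells it silences two unrelated specificities, including one that tolerates K66A, but other TCRs need checking. Match mutant and wild type by surface HLA-A2 staining, then test each receptor. Wild type should activate, and the mutant should look like untransfected cells. Rank the panel only after your baseline passes for every receptor.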